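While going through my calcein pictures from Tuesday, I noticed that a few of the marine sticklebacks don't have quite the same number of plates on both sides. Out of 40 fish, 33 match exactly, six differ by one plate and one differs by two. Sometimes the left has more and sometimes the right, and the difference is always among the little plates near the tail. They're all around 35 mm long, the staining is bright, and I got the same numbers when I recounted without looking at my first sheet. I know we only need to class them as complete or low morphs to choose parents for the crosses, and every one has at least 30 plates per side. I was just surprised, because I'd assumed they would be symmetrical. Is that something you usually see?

Yes, that's normal. Sticklebacks often differ by a plate between sides, and occasionally by two, so seven fish out of 40 is nothing to worry about.

Small differences that favour neither side are called fluctuating asymmetry. Each flank lays down its plates somewhat independently, and chance differences in development can leave one with an extra. The tail end is an unsurprising place to see it, because the plates there are small and closely packed. At 35 mm your fish should have all or nearly all of their plates, though one side may still be finishing off. With bright staining and a blind recount that agrees, I'd trust your numbers.

For the crosses, this is all I'd do:

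- Score all 40 as complete morphs. At least 30 plates per side in a continuous row is well clear of a low morph, which usually has fewer than ten, all near the front.
- Choose parents on health and breeding condition. There is no reason to exclude the asymmetric fish, including the one that differs by two.
- Keep both counts, since you already have them. If you ever need one number per fish, use the same side throughout, which by convention is the left.

One thing worth knowing when you pick parents is that a complete morph can carry a low allele of Eda, the main plate gene, because the complete allele is often largely dominant. Carriers are usually uncommon in marine populations, and a left and right mismatch won't identify them. If your crosses depend on homozygous parents, genotype a fin clip. Otherwise, you can go ahead with the fish as scored.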